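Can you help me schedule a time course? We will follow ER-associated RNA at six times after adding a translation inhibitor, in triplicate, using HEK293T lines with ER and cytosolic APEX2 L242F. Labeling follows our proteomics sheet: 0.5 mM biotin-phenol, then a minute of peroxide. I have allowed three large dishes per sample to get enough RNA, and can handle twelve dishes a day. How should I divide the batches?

Before dividing 108 dishes, ask why there are so many. Your scale is set by the efficiency of a step designed for some other cargo. If such a step captures the new cargo poorly, every sample has to grow, and an experiment that could have run together gets scattered across days.

That applies here, since 0.5 mM is a protein-labeling convention that restricts RNA yield. It commits you to nine days, with each replicate split over three, so daily variation could pass for a response to the inhibitor.

Change to 5 mM biotin-aniline and then redo the calendar. It raises RNA recovery without evidently weakening spatial specificity, and has little toxicity before peroxide is added. Simply concentrating your biotin-phenol to 5 mM would pull in substantially more distant RNA. Load the probe during the last 30 minutes before each harvest, at 37°C, and cut the 1 mM peroxide pulse to 10 seconds.

Run a preliminary RT-qPCR against your present conditions, checking secretory mRNA recovery and its ratio to XIST recovery. If the ratio holds and one dish suffices, process a complete replicate, both lines at all six times, on each of three days.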